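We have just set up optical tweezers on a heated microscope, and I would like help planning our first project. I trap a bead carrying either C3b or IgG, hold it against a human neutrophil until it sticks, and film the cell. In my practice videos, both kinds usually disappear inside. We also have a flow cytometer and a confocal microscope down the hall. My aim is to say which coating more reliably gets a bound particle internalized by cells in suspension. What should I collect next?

Collect your ranking data from cells and beads that mix freely. With micropipette delivery, C3b and IgG can look identical even though bound C3b beads are internalized less efficiently in suspension. Your trap also imposes contact, so it risks hiding the same difference. Forced contact is not a proven cause, and the extension to tweezers is an inference. You can check it by running both assays with the same beads, antibody, temperature and cell isolation.

1. Attach an Atto647-bearing oligonucleotide covalently to the beads, then coat them at matched opsonin densities. Include unopsonized beads. Add a dye that escapes this quenching, such as FITC, to follow total association.

2. Shake about ten beads per cell in serum-free medium at 37°C, initially for 10–25 minutes. Titrate the coating to stay below the uptake plateau, where differences vanish.

3. Move samples onto ice and divide them. Add buffer to one half. To the other, add the complementary oligonucleotide carrying BlackBerry Quencher, at 1 µM final, to darken external beads. Fix both after ten minutes on ice.

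4. Run cells and free beads together on the cytometer, with separate gates. Divide quenched by unquenched free-bead fluorescence to obtain r, which should be near zero.

5. Take the background-subtracted mean Atto647 signal of all neutrophils with quencher (Q) and without it (U). The internalized fraction is (Q/U − r)/(1 − r), provided uptake leaves dye brightness unchanged. Compare coatings within each donor. Avoid ranking by percent positive, since one internal bead keeps a cell positive however many remain outside.

6. Confirm bead location by confocal microscopy. As an independent test, settle cells for 30 minutes on coverslips with matched coatings, and score adhesion and spreading separately, including cells that never spread.

Use the tweezers to describe how engulfment unfolds. Limit your ranking to beads, since C3b-coated bacteria are readily internalized.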